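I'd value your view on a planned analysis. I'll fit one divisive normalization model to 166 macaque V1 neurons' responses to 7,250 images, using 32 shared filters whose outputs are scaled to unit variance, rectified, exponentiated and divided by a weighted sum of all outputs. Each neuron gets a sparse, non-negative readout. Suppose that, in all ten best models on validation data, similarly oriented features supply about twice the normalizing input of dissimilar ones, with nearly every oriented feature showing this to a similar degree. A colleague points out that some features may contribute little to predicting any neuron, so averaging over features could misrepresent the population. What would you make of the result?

An average over features and an average over neurons can differ, because sparse readouts may use some features heavily and others hardly at all. The normalization weights onto a rarely used feature are weakly constrained, yet count equally in a simple average. For this to create the result, however, the orientation preference would have to be concentrated in little-used features and be weak or absent in those that predict the neurons.

Here nearly every oriented feature shows about the same twofold ratio. Weighting by readout strength gives a non-negative combination of those similar values, which must also be near two. The conclusion could change only if the few exceptions carried most of the readout, and did so across all ten models, which is unlikely for 166 neurons with varied orientation preferences. Scaling to unit variance also limits arbitrary differences in feature amplitude, making readout weights a reasonable guide to use.

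A separate question is whether each feature's contribution to its own denominator inflates the similar group. If the 32 features divide roughly evenly between similar and dissimilar, that single term would need to supply about half of the similar group's input, or roughly fifteen times a typical other term, to explain the whole effect. Some contribution is plausible, but nothing described suggests such dominance, and it can be read directly from the fitted models.

The result is best taken at face value: in these fits, normalization is orientation specific, with similarly oriented features supplying about twice the input of dissimilar ones. Weighting features by their contribution to the neurons would answer the colleague without refitting, and should return nearly the same ratio. The conclusion applies to the recorded neurons driven by oriented features, as a description of their responses to these images rather than an identification of the underlying circuit.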